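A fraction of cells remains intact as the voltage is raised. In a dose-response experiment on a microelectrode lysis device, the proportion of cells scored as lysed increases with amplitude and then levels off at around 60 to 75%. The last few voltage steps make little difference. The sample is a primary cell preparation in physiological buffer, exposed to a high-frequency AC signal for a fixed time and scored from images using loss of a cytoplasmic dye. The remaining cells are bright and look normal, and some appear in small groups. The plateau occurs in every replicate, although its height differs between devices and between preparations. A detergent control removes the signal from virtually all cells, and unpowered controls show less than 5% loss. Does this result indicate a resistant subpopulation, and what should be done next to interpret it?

Not by itself. The likelier explanation is uneven exposure, particularly as the plateau varies between devices. The field weakens sharply away from microelectrodes, and in physiological buffer, negative dielectrophoresis can gather cells into groups at field minima. Raising the voltage also strengthens that push, so stationary cells can survive amplitudes that would lyse them in flow. The detergent control validates the readout but says nothing about exposure.

First, map the survivors in your existing images and compare their starting diameters with those of lysed cells. Survivors at repeatable positions, such as the centres of planar electrodes, or in a higher focal plane suggest sheltered regions. Smaller survivors suggest a size effect, plausible in a mixed primary preparation, because smaller cells need stronger fields. Also check that the voltage at the pads really rises over the last steps, since the driver may be limiting.

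Then switch off, redistribute the cells and expose them again, alongside a sample given the same total exposure without mixing. If mixing lyses a similar fraction of the survivors, position was the main cause, and gentle flow, repeated bursts with mixing, or a shallower channel should help. If exposure was static, repeat the dose-response at a fixed slow flow, which carries cells across the strong field at the electrode edges. Compare intact cells leaving and entering, checking that none accumulate inside. Disperse any clumps present before exposure, and try a lower frequency for small cells, watching for bubbles.

Add propidium iodide and image again after 10 minutes to catch slow dye loss. I would only claim resistance if single, size-matched cells repeatedly survive where their neighbours lyse, and would then identify them with lineage markers.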